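A measurement that responds to a side characteristic will single out whichever samples have most of it. Staining for bacterial material in the colon, for example, signals gut leakage in macaques. Green monkeys stain strongly even with a sound lining, possibly because their immune cells store the material, so macaque standards would declare them ill.

Likewise, uneven RNA output from the two X chromosomes is used to estimate how many cells use each. Samples that are uneven across other chromosomes too, perhaps through mixing, exaggerate that skew. Both fields need a separate measurement, of the lining or of other chromosomes, to interpret the first.

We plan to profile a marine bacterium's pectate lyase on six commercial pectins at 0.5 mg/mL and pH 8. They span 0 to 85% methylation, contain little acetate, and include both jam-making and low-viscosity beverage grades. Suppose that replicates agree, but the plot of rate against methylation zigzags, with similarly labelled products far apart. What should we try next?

Reproducible differences between nominally equivalent samples suggest that an unrecorded characteristic is reaching the result. Grade hints at chain length, which would correspond to the monkeys' background staining or the genome-wide imbalance. Shorter pectins tend to give higher rates with several lyases, so a peak could mark a fragmented product and be mistaken for an optimum.

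Length can predict activity better than methylation does. There is no ready cutoff for excluding products, and some enzymes show no size effect, so estimate it for this one.

1. Expand to about fifteen pectins. Measure their methylation, and their number-average molecular weight by size-exclusion chromatography.
2. Check that these aren't strongly correlated. Fit rate to standardised size, methylation and methylation squared, omitting each product in turn.
3. Assay three similarly long pectins near 0, 55 and 80% from 0.01 to 2 mg/mL. Methylation often alters Km far more than Vmax, so concentration can cancel or reverse a preference.
4. Report a preference only if the adjusted fit and kinetics agree, and state the concentration.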